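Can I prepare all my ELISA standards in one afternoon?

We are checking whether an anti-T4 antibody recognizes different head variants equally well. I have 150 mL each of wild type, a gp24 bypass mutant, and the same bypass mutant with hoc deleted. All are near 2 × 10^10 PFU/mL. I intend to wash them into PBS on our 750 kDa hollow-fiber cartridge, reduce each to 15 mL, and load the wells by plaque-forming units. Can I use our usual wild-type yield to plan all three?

Best answer: Not for the third strain. The membrane will retain it, but T4 without both gp24 and Hoc can lose infectivity in the circuit, even at modest pressure. Hoc has a reputation for being irrelevant to stability because heat and pH tests barely register its absence. Those tests do not predict survival under flow. In your ELISA, inactivated phage could still bind antibody, so equal PFU could mean very unequal amounts of antigen.

Here is what I would do.

1. Equilibrate Sepharose 4B in PBS, run the double mutant by gravity, and collect the void-volume peak. Divide large loads among several runs. For this comparison, preparing the other standards likewise is sensible.
2. Work out the titer your wells require, since the column dilutes the sample. If you fall short, grow a richer lysate. Try precipitation or gentle centrifugal concentration only on an aliquot, as neither is known to be safe for this strain.
3. If you still want the cartridge, reserve most of each lysate and pilot the mutants beside wild type. Use your planned pressure, flow and number of pump passes, and leave an unpumped portion in PBS for equally long.
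4. On that day, plate replicates of the input, exchanged material, concentrate, permeate, system rinse and unpumped portion.
5. For each stage, compute recovery = (output titer × output volume)/(input titer × input volume). Going from 150 mL to 15 mL at unchanged titer would mean only 10% recovery.
6. Plaques from the permeate indicate leakage, and plaques from the rinse indicate holdup. Decline without pumping implicates buffer or temperature. Further loss confined to the mutant suggests mechanical injury.
7. Scale up only when repeat pilots give enough viable phage. Keep stocks cool and near neutral pH, and retiter before loading wells.

The evidence is narrow and the mechanism unproven, so take your expected yield from your own pilot.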